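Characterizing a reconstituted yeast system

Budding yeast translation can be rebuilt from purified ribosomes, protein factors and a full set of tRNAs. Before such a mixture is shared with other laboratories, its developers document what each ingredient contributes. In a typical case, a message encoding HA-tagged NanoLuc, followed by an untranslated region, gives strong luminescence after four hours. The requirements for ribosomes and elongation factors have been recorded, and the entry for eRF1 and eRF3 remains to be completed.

The customary test is to withhold both proteins and look for dimming, but this assumes that ribosomes wait at the stop codon indefinitely. Over hours they may instead insert an amino acid and carry on. If the enzyme tolerates the resulting tail, the signal hardly changes. Support for this comes from a human system, and findings elsewhere are mixed, so it must be tested in yeast.

The informative measurement is size. With the tag at the N terminus, count the codons to the next in-frame stop and to the end of the RNA. Each adds about 0.11 kDa, so forty codons require a gel that resolves 4.4 kDa. Measure light and run a Western blot on complete reactions, reactions without release factors, and reactions without an elongation factor.

Examine entire lanes, since protein scattered among several bands can look like a poor yield. Slower bands that remain after RNase A digestion point to extension, whereas sensitive ones indicate attached tRNA. Confirm any shift with a second protein. Residual light does not prove contamination, which is assessed by blotting the components for both factors.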